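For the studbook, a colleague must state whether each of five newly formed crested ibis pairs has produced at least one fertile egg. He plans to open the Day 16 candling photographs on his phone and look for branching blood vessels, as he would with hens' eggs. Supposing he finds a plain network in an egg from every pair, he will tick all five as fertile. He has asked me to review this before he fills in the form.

The form asks about fertility, and that decides this review. A branching vessel network grows only from a developing embryo, so seeing one answers the question. The entry remains true whether that embryo is alive today or has since died.

The poultry habit falls short when novices use ibis photographs to decide which embryos are still living. For that job, it overlooks the air-cell edge, whose sharpness is a strong sign of life. Missing vessels are also hard to interpret, possibly because pigment and picture quality conceal them, or because they stand out for only part of incubation.

Neither explanation touches his conclusion. Both concern vessels that cannot be seen, whereas each of his five ticks would rest on vessels that are plainly there. He would be declaring no egg dead and no pair infertile. Identifying fertile eggs is a job for which vessels are useful in ibises as well as in hens.

His approach is right as it stands. With a visible network from each pair, he should tick all five and submit the form.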